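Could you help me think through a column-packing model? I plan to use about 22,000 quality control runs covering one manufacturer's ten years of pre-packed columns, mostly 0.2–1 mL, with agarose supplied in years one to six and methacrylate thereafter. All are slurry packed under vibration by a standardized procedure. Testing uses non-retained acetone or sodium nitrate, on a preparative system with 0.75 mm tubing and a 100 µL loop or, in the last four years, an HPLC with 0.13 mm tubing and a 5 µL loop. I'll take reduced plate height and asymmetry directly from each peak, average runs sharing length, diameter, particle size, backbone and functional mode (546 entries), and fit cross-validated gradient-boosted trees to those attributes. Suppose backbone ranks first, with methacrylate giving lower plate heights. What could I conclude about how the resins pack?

Let's write down what each peak contains: variance from the bed, plus variance from the loop, tubing and detector. Comparing resins directly assumes that the instrument's share is small or equal. But when we draw the timeline, all agarose was tested on the preparative system, and the HPLC arrived with methacrylate.

Is that difference big enough? Taking roughly 50 to 200 plates for beds of 0.2 to 1 mL, we get true peak standard deviations of about 25 to 60 µL. A 100 µL loop contributes at least 29 µL, against about 1.5 µL for the small loop. Variances add, so the large loop alone raises apparent plate height by about a quarter in the larger columns and more than doubles it in the smallest. Half a metre of the wide tubing also holds 220 µL, against 7 µL for the narrow, adding further broadening and tailing.

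Identically packed beds would therefore give methacrylate lower plate heights, and probably less asymmetry. Averaging preserves this bias, and cross-validation rewards it, because backbone identifies the instrument in every fold. Adding date cannot separate things that changed together.

We can't conclude that methacrylate packs better, and the instrument change probably explains much of its ranking. To recover a resin effect, we should test both resins in matched formats on the HPLC, or measure each system without a column and subtract its mean volume and variance before recalculating plate height. Asymmetry needs the same-system comparison. Any archived methacrylate runs on the preparative system would be a useful first check.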